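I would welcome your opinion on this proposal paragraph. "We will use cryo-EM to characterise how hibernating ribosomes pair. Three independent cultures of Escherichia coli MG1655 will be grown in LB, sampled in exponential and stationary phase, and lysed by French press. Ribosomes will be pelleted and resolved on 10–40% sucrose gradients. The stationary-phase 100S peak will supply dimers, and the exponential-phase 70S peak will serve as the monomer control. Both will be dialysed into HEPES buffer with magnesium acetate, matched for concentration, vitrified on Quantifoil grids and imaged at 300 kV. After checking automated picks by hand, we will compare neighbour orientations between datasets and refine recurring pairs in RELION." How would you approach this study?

We can follow a dimer from the gradient to the grid. Pelleting, sucrose separation and dialysis suit ordinary 70S ribosomes because, given enough magnesium, they stay intact through hours of handling. The E. coli 100S particle is less robust. RMF and the short form of HPF promote a fairly weak contact between the small subunits, without the direct bridge that long HPF provides in many other bacteria. Collecting the peak dilutes the dimers and separates them from free factors, and dialysis then gives them hours to come apart. A good 100S peak therefore does not guarantee dimers at freezing.

If they dissociate, we would image mostly monomers in both datasets. We might conclude that pairing has no preferred geometry, or refine a sturdy minority and take it as typical. Checking picks by hand cannot recover what has been lost, and simply omitting dialysis leaves sucrose that spoils contrast.

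Other risks look smaller. Crowding creates chance neighbours, but the concentration-matched 70S control measures that background. The air-water interface can align particles, which the control also partly captures. Disomes joined by mRNA could sediment near 100S, but they should be scarce in stationary phase, and refinement should distinguish translating ribosomes from those carrying hibernation factors.

I would keep the design with two additions. First, we stabilise the dimers with mild glutaraldehyde crosslinking in the gradient, quench before dialysis and treat the 70S control identically, retaining an unfixed portion to check that fixation has not imposed the geometry. Second, we confirm the dimer fraction after dialysis, at the concentration used for grids, by analytical sedimentation before committing microscope time. I am fairly confident that dissociation is the main risk, although its extent will depend on magnesium, concentration and handling time.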